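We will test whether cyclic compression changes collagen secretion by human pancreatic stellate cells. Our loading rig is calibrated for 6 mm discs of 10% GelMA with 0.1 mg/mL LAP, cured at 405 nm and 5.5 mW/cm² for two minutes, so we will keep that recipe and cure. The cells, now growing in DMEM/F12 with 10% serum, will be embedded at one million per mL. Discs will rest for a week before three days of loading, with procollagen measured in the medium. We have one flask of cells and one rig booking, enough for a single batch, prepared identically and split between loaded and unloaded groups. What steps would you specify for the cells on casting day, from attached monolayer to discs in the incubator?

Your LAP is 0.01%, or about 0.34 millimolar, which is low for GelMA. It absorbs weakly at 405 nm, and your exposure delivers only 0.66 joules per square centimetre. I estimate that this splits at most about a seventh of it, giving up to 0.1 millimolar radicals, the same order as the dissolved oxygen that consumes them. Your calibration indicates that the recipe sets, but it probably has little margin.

Whether your cells can tolerate those radicals is a separate matter. Reaction with oxygen produces other reactive species, so a barely sufficient cure could still injure them. The arithmetic goes no further than that possibility. What has been found in limited experiments on pancreatic stellate cells, and could not be predicted from these numbers, is that LAP and violet light together tend to kill a large share of them even at this dose.

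You cannot reduce the exposure, and with so little curing margin you should keep antioxidants out of the gel. That leaves strengthening the cells' own defences before harvest.

Start by incubating the flask for two hours at 37 °C in complete medium containing 5 mM N-acetylcysteine, a glutathione precursor, from a pH 7 stock. Those conditions are empirical, and more is not necessarily better. Wash three times with PBS, detach briefly, quench with serum, count and pellet. Resuspend in warm precursor at one million per mL, cast promptly and apply your usual cure. Incubate the discs in normal medium and allocate them randomly.

Stain one spare disc for live and dead cells before the rig booking. I am fairly confident this will reduce the losses, although it will not eliminate them.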